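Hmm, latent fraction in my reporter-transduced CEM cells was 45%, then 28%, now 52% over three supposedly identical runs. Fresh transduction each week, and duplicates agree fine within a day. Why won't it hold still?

My best bet is that the effective virus dose differs between weeks. At higher doses, more cells carry multiple integrations, which probably supply more Tat, and one active copy makes a cell score as productive, so the latent fraction falls. Your duplicates share the same cells and virus, so they miss this variation. The dose effect may not hold in every system, so plot latent fraction against total percent transduced for the three runs. If the 28% run had the highest transduction, dose is the likely cause. Use single-thaw aliquots of one stock, aim for 5 to 10%, and compare runs at matched transduction.

Next comes cell state, since density and time since feeding affect LTR activity. Split to about 300,000 per mL the day before, and keep to one serum lot and a narrow passage range.

Timing and gating also matter, because the colors develop at different rates and dim cells sit near the boundary. Read at a fixed time, such as 96 hours, and reanalyze your old files against each day's untransduced control. If a small gate shift moves the answer ten points, gating could explain much of the spread.

If the files don't settle it, transduce sparse and dense cultures with three virus doses on one day. Should the baseline still wander, freeze one large transduced batch and compare treatments with their own same-day control.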